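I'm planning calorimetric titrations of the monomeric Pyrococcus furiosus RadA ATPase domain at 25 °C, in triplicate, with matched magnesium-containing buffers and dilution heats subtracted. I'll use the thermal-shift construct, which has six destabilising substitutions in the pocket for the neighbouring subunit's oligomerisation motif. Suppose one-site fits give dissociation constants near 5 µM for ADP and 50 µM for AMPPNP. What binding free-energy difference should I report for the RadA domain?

I'd report that ADP binds more favourably than AMPPNP by about 5.7 kJ/mol, or 1.4 kcal/mol, at 25 °C.

The difference is RT ln(50/5), and RT is 2.48 kJ/mol at 298 K, so we have 2.48 × 2.30. With a 1 M standard state, the individual binding free energies are about −30.3 kJ/mol for ADP and −24.5 kJ/mol for AMPPNP.

I do ask myself whether six substitutions make this a poor stand-in for the wild-type domain. To shift the difference, they would have to affect one nucleotide more than the other, since any shared effect cancels. They lie in the oligomerisation pocket, which is separate from the nucleotide site and has no partner subunit to engage in your monomer. Lost stability could matter if the protein were close to unfolding, but a hyperthermophile's domain, even one weakened enough to melt in a thermal-shift assay, should be well folded at 25 °C.

So I'd use that value for the monomeric domain, naming the construct in the methods and taking the uncertainty from your triplicates.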